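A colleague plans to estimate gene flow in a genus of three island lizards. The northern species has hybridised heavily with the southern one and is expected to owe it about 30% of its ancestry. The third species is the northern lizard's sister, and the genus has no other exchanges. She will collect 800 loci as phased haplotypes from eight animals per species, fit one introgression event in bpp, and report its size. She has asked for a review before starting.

The question for a reviewer is whether a three-species result could be an accident of what was included. That concern arises when introgression of a few percent is inferred from one sequence per species. It is established in Drosophila coding data that support for such an event can be overturned by adding species or modelling other gene flow. A plan of that kind needs several species sets and models, including an all-species run.

This plan is different. Eight phased animals per species provide direct information on variation within each lineage. The expected contribution is large, the lineages are known, and no other event competes for the signal. The three species also make up the entire genus, so no relative has been left out. Poor sampling and misplacement do not apply, and the ordinary analysis is appropriate.

She should carry it out as follows.

1. Prepare short, widely spaced loci, and remove poor alignments and suspected paralogues, since the model assumes independent, orthologous loci.
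2. Assign each haplotype to its species, and enter the data as already phased.
3. Specify the tree with the northern lizard and its sister together, and add one introgression event from south to north.
4. Set priors for population sizes and root age on a scale suited to the sequences, with a broad prior for the introgression probability.
5. Run at least two chains from different seeds. Discard the burn-in, inspect the traces and effective sample sizes, and extend the runs if their estimates disagree.
6. Report the posterior mean and 95% credible interval for the southern contribution. State the priors and that gene flow was modelled as a single pulse, since the estimate refers to that model.

No additional species sets or alternative combinations of events are needed. I recommend that she proceed with the plan as written.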